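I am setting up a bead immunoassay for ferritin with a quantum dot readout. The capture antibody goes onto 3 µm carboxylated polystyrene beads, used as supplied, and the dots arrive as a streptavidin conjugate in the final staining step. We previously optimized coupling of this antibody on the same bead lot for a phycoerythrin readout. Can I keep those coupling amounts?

You can keep them. Quantum dots threaten coupling capacity when oleate-capped particles are loaded into beads before conjugation and gather among the surface carboxyls. Yours are added at staining, after the antibody is attached, so you are coupling to exactly the surface you optimized. Activate, add antibody, quench and block according to your existing protocol. Then try a dilution series of the streptavidin conjugate against a ferritin-free blank, and run a fresh standard curve for the new label.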